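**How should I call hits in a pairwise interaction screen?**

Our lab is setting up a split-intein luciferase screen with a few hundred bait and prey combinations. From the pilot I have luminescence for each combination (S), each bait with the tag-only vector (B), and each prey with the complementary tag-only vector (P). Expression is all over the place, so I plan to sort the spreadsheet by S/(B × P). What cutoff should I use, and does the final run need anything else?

Make room for dozens of pairs that you expect not to interact. They will supply your cutoff and, more importantly, show whether that denominator is right.

Your ratio treats nonspecific light as proportional to B × P, but in this assay it can climb much less steeply. When it does, you penalize well-expressed pairs too heavily and push faint non-binders toward the top. You may gain almost nothing over sorting by S.

Here is how I would run it.

1. Reshuffle your constructs into about 80 unlikely combinations, spread from your lowest B × P to your highest. If everything comes from one pathway, bring in unrelated proteins.
2. Put those negatives, your candidates, some known positives and all tag-only wells in the same experiment.
3. Set a portion of the negatives aside. For the rest, regress log10(S) on log10(B × P) to get intercept α and slope β. Keep candidates out, as real interactions would distort the baseline, and don't borrow another lab's slope.
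4. Add a column containing **log10(S) − α − β·log10(B × P)** and sort it from largest to smallest. This is height above the background line, so 0 means nothing extra and 1 means a tenfold excess.
5. Call hits above the 95th percentile of the negative scores. Expect about one non-binder in twenty to pass.

Before trusting the hits, graph the negative scores against log10(B × P). You want a thin, level strip with no curve, especially for the pairs you set aside. Label any candidate beyond the negatives' range as an extrapolation.

This hasn't been validated in many setups, so see how raw signal, your ratio and the new column separate your own controls, using ROC area and sensitivity at a strict threshold. If β comes out close to one, your ratio will do about as well. Either way, a very strict threshold may miss around half of real interactions, so retry important low scorers with the tags on the other ends.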